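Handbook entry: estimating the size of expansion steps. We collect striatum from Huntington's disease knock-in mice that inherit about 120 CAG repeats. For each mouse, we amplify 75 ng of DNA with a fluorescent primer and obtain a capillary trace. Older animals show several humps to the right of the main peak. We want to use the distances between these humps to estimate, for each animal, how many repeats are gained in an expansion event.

The usual approach is to fit one trace and subtract neighboring peak positions, but those positions, and the peak heights, change when the same DNA is amplified again. Although 75 ng holds roughly 10,000 genomes, possibly only a few long templates amplify. A spacing from one trace may be the distance between two chance bumps.

1. Run about eight independent PCRs on a few representative samples, and inject one product repeatedly. This separates reaction variation from instrument noise. Evidence for the variability is limited and its cause is unresolved, so we measure it ourselves.
2. **Run at least three to five independent PCRs for every mouse, each with its own capillary run.** This step matters most, because reinjection only rereads the same chance bumps. These counts are starting points. Increase them to n = (s/d)² if needed, where s is the pilot standard deviation and d is the desired standard error.
3. Obtain inherited length and baseline width from an early tail biopsy, expecting a standard deviation near two repeats. Even one template produces a stutter cluster, so individual teeth are not steps.
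4. Normalize each trace to its total area so that reactions are comparable. Fit Gaussians to the envelope until about 98% of the area is explained.
5. Match components across reactions, using a tolerance well below their spacing to avoid confusing neighbors. Report mean position, height and area, their standard deviations, and how many reactions showed each peak.
6. Flag peaks that are inconsistent or vanish on averaging, because one false peak splits a real interval in two.
7. Repeat some samples with threefold more DNA, since real peaks should stay put. Check areas with known mixtures of two lengths, since longer alleles are underrepresented.
8. Calculate spacings only from reproducible peaks. If few survive, report the averaged distribution and expanded fraction. Regular spacing across the colony cannot validate an individual mouse's peaks.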